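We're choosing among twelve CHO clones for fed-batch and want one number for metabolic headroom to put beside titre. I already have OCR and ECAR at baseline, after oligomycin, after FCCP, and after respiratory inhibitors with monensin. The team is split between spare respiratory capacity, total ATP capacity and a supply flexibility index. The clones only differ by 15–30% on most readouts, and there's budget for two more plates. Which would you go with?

I'd go with spare respiratory capacity, expressed as a percentage of basal respiration. Subtract non-mitochondrial OCR from both rates, then calculate 100 × (FCCP rate minus basal) / basal. As a within-well ratio it largely cancels seeding differences, which matters when clones are only 15 to 30% apart. It also reflects the headroom you want in fed-batch, where extra demand is better met by oxidation than by making lactate.

Total ATP capacity is better if you need an absolute energy budget, but it adds errors from cell counts, buffering power and CO₂ correction, and can reward heavy lactate producers. Supply flexibility is more relevant if you expect oxygen limitation or substrate swings, but it combines several noisy estimates and is unlikely to separate clones this close. Both may also be overstated, because some acidification after inhibitors and monensin can occur even without sugar. If the team picks either, check for this floor in your clones by running two of each clone's wells with glutamine only, and trust rankings that hold with and without subtracting it.

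Assuming 96-well plates, I'd spend both on repeating all twelve clones on separate days from independent cultures. Use seven wells per clone, scattered across the plate, with at least four blanks. Match passage number and viability, and keep your existing injections so the other metrics remain available. If FCCP hasn't been titrated, give it in two steps, such as 0.75 and 1.5 µM cumulative, and combine the inhibitors and monensin in the last port. A poorly chosen dose could easily create differences as large as yours.

If you can, sample both runs from fed-batch cultures around day 5 to 7, since seed-train rankings may not hold during production. Treat each culture as the replicate, and keep basal OCR per cell in view, because a clone can score well simply by having low basal respiration.

Report the clones as high, middle or low, and use that to break ties among those with good titre, product quality and stability, since none of these metrics is an established predictor of fed-batch performance. If the groups reshuffle between runs, drop the headroom score and use late-culture lactate and viability instead.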